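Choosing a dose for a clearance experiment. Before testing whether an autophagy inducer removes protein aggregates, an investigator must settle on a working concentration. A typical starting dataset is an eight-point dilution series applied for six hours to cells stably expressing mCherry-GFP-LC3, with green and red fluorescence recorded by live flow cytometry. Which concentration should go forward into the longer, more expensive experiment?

Choose a dose that increases degradation. The green/red ratio cannot identify it reliably, since mCherry may disappear almost as fast as GFP, leaving their quotient nearly unchanged.

Run the series alongside cells expressing mCherry-GFP without LC3, which reveal nonspecific effects. For each colour, calculate 1 − [(treated/vehicle) in LC3 cells ÷ (treated/vehicle) in control cells]. Green scores autolysosome formation, and red scores degradation. Favour doses where both exceed vehicle variation, because peak formation may bring no extra degradation.

Evidence for early mCherry loss is mixed, so check it by starving your own line.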